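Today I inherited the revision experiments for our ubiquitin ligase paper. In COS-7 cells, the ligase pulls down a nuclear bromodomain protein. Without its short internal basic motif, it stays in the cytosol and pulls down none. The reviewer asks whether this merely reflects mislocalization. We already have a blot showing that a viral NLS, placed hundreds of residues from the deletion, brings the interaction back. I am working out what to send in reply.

That blot is tempting, but would it look different if our motif also helped binding? Possibly not, since the viral signal is basic too and might fill in. Distance gives me no guarantee.

I need a ligase that enters the nucleus using its own, slightly altered motif. Importin is least selective at the third of the four core residues, so I'll order alanine and conservative substitutions there, leaving the viral signal off. Microscopy comes first, then pull-downs against wild type and the deletion. Losing the partner while remaining nuclear would indicate more than mislocalization. Keeping it would clear only those substitutions.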